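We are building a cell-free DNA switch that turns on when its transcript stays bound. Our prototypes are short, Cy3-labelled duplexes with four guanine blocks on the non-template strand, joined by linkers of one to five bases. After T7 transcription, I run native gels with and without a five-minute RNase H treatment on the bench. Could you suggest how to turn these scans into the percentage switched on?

Use the undigested lane, taking 100 × (both R-loop bands) / total DNA signal. Your guanine blocks can fold into quadruplexes that partly protect R-loops from gentle digestion, so scoring by signal loss could shortchange your shortest linkers most.

Verify the bands by swapping out GTP. Neither should form with ITP plus GMP, and only the faster should form with 7-deaza-GTP plus GMP. Also load untranscribed, prefolded quadruplex DNA, and leave out anything migrating with it.

Not every lab sees protection, so test your prototypes with digestion time courses at 25 °C and 37 °C.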